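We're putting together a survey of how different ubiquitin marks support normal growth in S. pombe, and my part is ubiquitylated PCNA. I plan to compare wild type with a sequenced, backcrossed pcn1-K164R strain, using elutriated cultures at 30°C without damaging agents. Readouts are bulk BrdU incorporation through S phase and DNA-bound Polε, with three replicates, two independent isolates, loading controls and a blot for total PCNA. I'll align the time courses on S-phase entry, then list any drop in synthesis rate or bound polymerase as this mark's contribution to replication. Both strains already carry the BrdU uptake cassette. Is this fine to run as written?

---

Backcrossing and independent isolates make a stray mutation unlikely, the total PCNA blot covers abundance, and aligning on entry keeps a late start from looking like slow synthesis. Omitting damage is reasonable too, because fission yeast ubiquitylates PCNA during an ordinary S phase.

Suppose you see a drop, then. K164R removes the lysine itself, so it prevents SUMO attachment there as well as ubiquitylation, and it could subtly alter the clamp. Your replicates would reproduce any of those effects equally well. Assigning the drop to ubiquitin needs a second way of removing the mark.

Now suppose you see nothing, which worries me more. Polε makes the leading strand, is held at the fork by the CMG helicase, and depends relatively little on PCNA. Polδ relies heavily on the clamp to complete Okazaki fragments and fill gaps. If ubiquitylation helps keep PCNA on DNA or supports synthesis behind the fork, Polδ could suffer while bound Polε stays level, or even rises because forks persist longer. Findings on whether the mark has these effects vary from lab to lab. Bulk BrdU would not reliably catch that, since it reflects fork number as well as speed, so extra origin firing can mask slowing, and small gaps barely change total incorporation. The total PCNA blot would also miss a change in the fraction on DNA.

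I wouldn't run it quite as written. I am fairly sure that Polε is an insensitive reporter here, and moderately confident that the real effect lies on the lagging strand. Add chromatin-bound Polδ and PCNA to the same time courses, and include an rhp18 deletion, which removes the ligase while leaving the lysine, both alone and combined with K164R. List a defect as this mark's contribution if the single mutants share it and the double is no worse, even if Polε never drops.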